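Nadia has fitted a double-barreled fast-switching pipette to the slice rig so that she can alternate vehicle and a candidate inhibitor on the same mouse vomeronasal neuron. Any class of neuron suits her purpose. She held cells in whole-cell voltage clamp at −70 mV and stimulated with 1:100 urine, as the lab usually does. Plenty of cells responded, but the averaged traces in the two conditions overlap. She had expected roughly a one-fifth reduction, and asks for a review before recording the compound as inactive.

These recordings cannot show that the compound is inactive. Urine at this dilution evokes only a few picoamperes, so a one-fifth reduction is under 1 pA, comparable to noise. Faster switching does not change that, and holding at −100 mV still leaves a small current.

The decisive change is the stimulus. In responsive neurons, 10 nM 17β-estradiol 3,17-disulfate (E1050) can evoke around 500 pA, making the same reduction about 100 pA. Nadia should repeat the experiment as follows.

1. Dilute a DMSO stock to 10 nM in extracellular solution on the day, and match vehicle in every line. The high micromolar concentrations used for imaging are unnecessary.
2. Patch in the apical layer, where the steroid-sensitive V1R neurons lie. Expect about one responder in ten at best, and possibly fewer than one in a hundred. Calcium imaging may help find them.
3. Hold at −70 mV and start with focal 5 s pulses. Expect a peak near the end of the pulse and a decay time constant of about 2 s.
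4. Repeat pulses in vehicle to establish the recovery interval, rundown and coefficient of variation (CV).
5. Choose n pulses per condition so that CV × √(2/n), the approximate standard error of a small block, is below 0.07. A CV of 0.10 needs five.
6. Alternate conditions and calculate 1 − I(drug)/I(control) within each neuron, since amplitudes differ between cells by hundreds of picoamperes.
7. Confirm recovery on washout.

Evidence for the large currents is thin, coming from one laboratory and from mice lacking one or both copies of the type 3 InsP3 receptor gene. She should first confirm their size and stability with her own animals and internal solution. Any inhibition could arise at the receptor, at TRPC2 or downstream, so a later concentration series would yield only an apparent IC50.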